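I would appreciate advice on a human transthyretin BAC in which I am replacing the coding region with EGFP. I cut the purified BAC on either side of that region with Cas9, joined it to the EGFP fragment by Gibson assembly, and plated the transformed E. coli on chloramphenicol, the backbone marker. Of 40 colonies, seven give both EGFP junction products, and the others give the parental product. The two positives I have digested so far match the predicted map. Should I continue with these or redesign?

Mixed plates like yours arise because some BAC molecules escape cutting and carry the same chloramphenicol marker as the assembled product. Intact circles transform readily, so parental colonies are ordinary background. Continue with your positives.

This locus does call for a special design when the replacement passes through an rpsL-kanamycin intermediate. That temporary cassette should oppose transthyretin, because the same-direction intermediate may not be stably recoverable in E. coli. You joined the reporter directly in a tube, so your bacteria never carry such an intermediate, and there is no cassette to reverse.

Finish with the usual checks:

1. Streak both digest-confirmed clones to single colonies on chloramphenicol.
2. Repeat the two junction PCRs and confirm that the parental product is absent. If it persists, retransform the DNA into fresh cells.
3. Grow a preparative culture and compare its digest with the parent's by pulsed-field electrophoresis.
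4. Sequence EGFP and both joins, since assembly can introduce small errors at the overlaps.

Keep EGFP in the gene's direction so that the transthyretin promoter drives it, and freeze both clones if they pass.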